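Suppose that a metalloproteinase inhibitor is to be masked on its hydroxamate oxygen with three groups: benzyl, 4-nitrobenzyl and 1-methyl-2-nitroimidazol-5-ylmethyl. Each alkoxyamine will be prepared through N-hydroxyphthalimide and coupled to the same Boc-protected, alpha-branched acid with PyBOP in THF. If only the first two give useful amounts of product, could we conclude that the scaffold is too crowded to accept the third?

The comparison treats three separately prepared reagents as equally available. Whenever an intermediate must be made before it is used, a poor final yield has two readings: the bond was hard to form, or the intermediate did not survive to form it. Success with related reagents cannot decide between them.

Here the two successes would show that the acid can be activated and coupled. But O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is known to be unstable, although the mechanism is not established. It would be a poor partner even for an unhindered acid. Blaming crowding could therefore remove an accessible prodrug from the series.

A fair test bypasses that reagent. Convert the protected acid to its hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Deprotonate with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and stir for 18 hours at room temperature. Keep the batch small and unheated, since this base and solvent can run away. O-alkylation gives about 70–85% on a protected cinnamic substrate, so pilot the branched scaffold with 1.0–1.1 equivalents each of base and chloride before judging it.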